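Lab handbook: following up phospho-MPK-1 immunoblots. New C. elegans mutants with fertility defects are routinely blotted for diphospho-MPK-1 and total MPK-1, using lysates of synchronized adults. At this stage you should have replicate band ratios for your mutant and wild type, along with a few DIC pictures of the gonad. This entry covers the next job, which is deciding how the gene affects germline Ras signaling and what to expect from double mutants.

A band pools phosphorylation from places where it has different consequences. Premature activation in early pachytene is linked to Ras-driven small oocytes, whereas activation in the loop alone does not produce them. Loss of rskn-1 adds loop signal but suppresses activated let-60 and enhances weak mpk-1, so a darker band cannot establish greater output.

1. Locate the change. Prelabel dissected gonads of each genotype with a different marker antibody, pool them for diphospho-MPK-1 staining, and image one slide with exposure set on wild type. This equalizes handling. Score early pachytene, midpachytene, loop and proximal oocytes individually.

2. Read that map alongside oocyte size. Loop-only signal with normal oocytes gives no grounds to expect Ras enhancement. For an ERK substrate, consider suppression, since it might carry both signal and negative feedback, an unproven explanation for RSKN-1. Size alone also misleads, as ooc-5 oocytes are small despite normal staining.

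3. Cross into weak mpk-1 and activated let-60. Give this step the most weight because it tests function. Worsening the large oocytes of mpk-1 while relieving the small oocytes of let-60 means the gene promotes that output. An inhibitor should do the reverse.

4. Grow every genotype at 20 and 25 °C, because even nulls can depend on temperature.

5. Examine phosphorylation of a substrate such as HTP-1 for an independent check. Pachytene nuclei lingering beyond the loop are consistent with reduced signaling.

6. Validate any lip-1 control yourself. Laboratories disagree on its staining even with zh15, and lower bulk phosphorylation can coexist with extra damage-induced apoptosis that weak mpk-1 suppresses. Measure your region and output, then ask how weak mpk-1 modifies any defect.

The rskn-1 precedent rests on one deletion and mostly qualitative imaging. Use your own crosses to establish direction and magnitude for another gene.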